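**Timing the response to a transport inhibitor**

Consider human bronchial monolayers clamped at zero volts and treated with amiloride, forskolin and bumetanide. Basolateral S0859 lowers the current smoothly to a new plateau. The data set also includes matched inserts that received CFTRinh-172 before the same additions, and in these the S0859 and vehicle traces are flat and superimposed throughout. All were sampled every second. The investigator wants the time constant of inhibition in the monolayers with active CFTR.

An ordinary exponential fit is appropriate. Take the readings from the end of bath mixing to the final plateau, and use nonlinear least squares to fit

I(t) = I∞ + A·exp(−t/τ),

where I∞ is the final current, A is the decaying amplitude and τ is the time constant.

More care is needed when S0859 evokes a short-lived increase in current, as it can in human bronchial cultures, probably through calcium-activated chloride channels. That increase overlaps the early decline and must be excluded, suppressed or subtracted. It survives CFTR block, however, so it would have appeared in the inserts given CFTRinh-172. Those inserts responded just as they did to vehicle. Discarding further points would therefore waste useful data, and adding CaCCinh-A01 would risk inhibiting CFTR for no benefit.

Fit each monolayer separately, inspect the residuals and confirm that a slightly later start gives a similar answer. Report τ as an apparent time constant, because it includes the time the drug takes to reach its target.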